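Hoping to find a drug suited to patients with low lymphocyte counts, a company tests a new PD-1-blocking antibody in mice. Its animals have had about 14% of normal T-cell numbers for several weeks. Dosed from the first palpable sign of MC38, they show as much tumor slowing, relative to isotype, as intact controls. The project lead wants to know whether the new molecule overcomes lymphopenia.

**1. Does the result establish a special advantage?**

No. Ordinary anti-PD-1 can do the same, because very small immunogenic tumors apparently need few T cells. The company needs conditions in which a reference antibody helps controls but fails in depleted animals.

**2. How should it look for those conditions?**

It should try reference anti-PD-1 alone against isotype in both hosts over a range of sizes that includes 100–200 mm³. Results at that size conflict across laboratories, so only an in-house pilot can show whether anything more is required.

**3. What if advanced tumors respond in neither host?**

Chemoradiotherapy may expose the difference, probably by supplying antigen so that T-cell expansion becomes limiting. Treat all mice bearing 100–150 mm³ thigh tumors with 12 Gy locally and 4 mg/kg intraperitoneal cisplatin on day 0, then give 10 mg/kg antibody or isotype on days 2, 5 and 8. Look for reference-antibody benefit in controls alone, using the host × treatment × time interaction in a mixed model of log volume. This pattern is not widely confirmed, so reproduce it before judging the new molecule, and limit any claim to use after chemoradiotherapy.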